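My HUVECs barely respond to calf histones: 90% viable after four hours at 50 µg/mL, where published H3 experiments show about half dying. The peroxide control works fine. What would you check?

My first suspicion is that you're giving much less active histone than those papers did. Whole calf histone is only about a fifth H3 by mass, so 50 µg/mL is not equivalent to the same dose of pure H3. I'd check these in order:

1. Check the preparation. Lysine-rich histone is mostly H1 and barely toxic to these cells. For whole histone, titrate 50, 100, 200 and 400 µg/mL, or switch to recombinant H3 to match the papers. The arginine-rich fraction may still kill cells, but it can be mostly H4, H2A and H2B with little H3. Treat it as mixed core histones unless you've measured your lot by LC-MS/MS and gel or immunoblot.
2. Look for heparin and serum in the medium. Many HUVEC media and growth supplements contain heparin, which neutralizes histones, and serum proteins also protect. Neither would necessarily stop peroxide working. Wash twice and treat in basal medium without either.
3. Make sure you count detached cells. Washing away the dead ones inflates viability, so add propidium iodide directly to the wells or pool the floating cells for flow cytometry.
4. Consider the stock. Histones stick to plastic and filters, so prepare it fresh in low-binding tubes.

One plate should settle it. Run the titration in complete and basal medium, each with an untreated control, alongside recombinant H3 at 50 µg/mL. Killing only in basal medium points to neutralization, while killing only by H3 points to your preparation. If neither works, try H4 and match the paper's cell density and passage.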